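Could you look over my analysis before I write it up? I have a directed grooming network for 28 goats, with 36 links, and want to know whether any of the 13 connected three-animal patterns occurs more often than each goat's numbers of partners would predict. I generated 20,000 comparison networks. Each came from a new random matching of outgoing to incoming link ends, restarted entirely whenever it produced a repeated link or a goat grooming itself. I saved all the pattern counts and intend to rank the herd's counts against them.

Go ahead and rank your counts against the networks you already have. Replicate runs become necessary when a program makes each network by swapping links in its predecessor, because the sample can then dwell among similar networks and exaggerate significance. You start anew every time and throw out invalid matchings whole. Every permitted network is therefore equally likely and every draw is independent, leaving no chain to diagnose.

1. Keep the count as your declared statistic, since you asked how often patterns occur. Your saved data also give each pattern's concentration, its count divided by the total of all connected triples in that network. If you include this, label it as a share, because it answers a different question and can point the other way.

2. For each pattern, let b be the number of comparison networks that equal or exceed the herd's count, and calculate p = (b + 1)/20,001. Your smallest possible value is about 0.00005. Ranking suits these data, as small counts are often too skewed for a normal approximation.

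3. Allow for having examined 13 patterns. For an overall error rate of 0.05, the Bonferroni threshold is 0.05/13, or about 0.0038, which your sample can comfortably resolve.

4. Correlate the counts of any patterns that pass, using the 20,000 comparison networks. If two move almost in lockstep, whether together or in opposition, discuss them as possibly a single feature of the herd's grooming.

5. Divide each observed count by its random mean to obtain the fold enrichment. Give the count itself as well, since a large ratio in such a sparse network may rest on very few trios.

In your methods, state the statistic, the matching and restart rule, the number of draws and the correction. Patterns that pass can be reported as overrepresented relative to degree-matched networks.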